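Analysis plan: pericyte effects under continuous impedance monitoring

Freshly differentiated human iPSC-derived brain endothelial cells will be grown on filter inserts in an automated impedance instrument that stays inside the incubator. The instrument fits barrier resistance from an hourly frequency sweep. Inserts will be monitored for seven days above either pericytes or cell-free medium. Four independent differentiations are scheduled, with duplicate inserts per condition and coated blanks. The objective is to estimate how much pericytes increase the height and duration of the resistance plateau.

The primary comparison will use inserts seeded with 10 µM Y-27632. Omitting this ROCK inhibitor can cost even unfrozen cells roughly half their resistance. Because pericytes restore the loss, a simple two-arm design could report recovery from plating as induction, however precise the instrument.

Each harvest will also supply inserts seeded without inhibitor, giving four arms. Both compartments will receive drug-free endothelial medium at 24 hours, before any exposure to pericytes.

Fitted resistance will be blank-corrected and expressed in Ω·cm². We will present absolute peaks and curves scaled to the treated monoculture peak of the same differentiation. The pericyte effect is the coculture peak minus the monoculture peak, calculated separately for each plating condition, with differentiation as the unit of replication.

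An effect above a high, sustained treated baseline will support enhancement. An effect confined to untreated inserts, ending near that baseline, will be classified as rescue. Confluence and junction staining will not be accepted as proof of an adequate control.

Prior evidence covers little donor diversity and leaves room for small gains, so both effects will carry confidence intervals.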